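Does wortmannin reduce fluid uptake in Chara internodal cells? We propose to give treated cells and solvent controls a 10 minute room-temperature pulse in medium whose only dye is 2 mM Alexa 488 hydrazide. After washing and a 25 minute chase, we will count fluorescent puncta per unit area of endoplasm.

A punctum is counted when it holds enough Alexa to be seen. Each cell therefore gives a density D = N/A, for N puncta in area A, and the treatment effect is R = mean treated D / mean control D.

Short warm pulses cause trouble in Chara when N is subdivided by FM4-64 content, since many Alexa-positive endosomes lack that second signal and look sorted. Here there is one dye, and no overlap term enters R. Keep the 10 minute pulse, image both groups identically, and report R with its confidence interval.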